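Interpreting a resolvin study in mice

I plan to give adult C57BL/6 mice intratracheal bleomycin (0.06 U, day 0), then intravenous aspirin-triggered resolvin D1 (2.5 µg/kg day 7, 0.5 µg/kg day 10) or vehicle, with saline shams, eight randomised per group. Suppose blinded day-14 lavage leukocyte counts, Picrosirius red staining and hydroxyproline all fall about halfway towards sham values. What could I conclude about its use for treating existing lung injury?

The first thing to check is whether there is anything to treat by day 7. Bleomycin damages the epithelium within the first days and is largely cleared long before your first dose. By day 7, leak and leukocyte influx are well established and collagen synthesis is rising. For this to be simple prevention, injury would have to start about a week late, which is implausible. Much of the day-14 collagen, however, is laid down after dosing begins.

Could the signals fall without real improvement? Lavage misses leukocytes that are adherent or interstitial, and Picrosirius red depends on inflation and the fields sampled. Hydrolysis, though, releases hydroxyproline from both soluble and cross-linked collagen, and lavage removes little of it. Expressed per whole lung or fixed lobe, it is also unaffected by oedema. Separate artefacts are unlikely to halve the excess in all three measures.

You could conclude that aspirin-triggered resolvin D1, started after injury is established, reduces inflammation and collagen accumulation by day 14 in this model. That supports therapeutic activity against existing injury and early fibrosis. Reversal of mature scar is a further claim, which would need later dosing and a group collected when treatment starts.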